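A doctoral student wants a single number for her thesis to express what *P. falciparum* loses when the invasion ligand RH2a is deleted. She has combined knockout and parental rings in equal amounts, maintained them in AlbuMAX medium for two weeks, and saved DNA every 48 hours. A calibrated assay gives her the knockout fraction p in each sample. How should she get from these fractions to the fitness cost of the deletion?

In medium m, let knockout and parent multiply by K(m) and W(m) per cycle. Each cycle multiplies their ratio by K(m)/W(m), so after t cycles,

ln[p/(1−p)] = constant − s(m)t, where s(m) = ln[W(m)/K(m)].

Her slope therefore gives only s(AlbuMAX). Nothing in it fixes s(serum), which for an invasion ligand can be many times larger, though not for every ligand. She should adapt each line separately for two cycles to 0.5% AlbuMAX II and to 10% human serum, run both competitions in parallel, and report two costs, testing whether the slopes differ.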